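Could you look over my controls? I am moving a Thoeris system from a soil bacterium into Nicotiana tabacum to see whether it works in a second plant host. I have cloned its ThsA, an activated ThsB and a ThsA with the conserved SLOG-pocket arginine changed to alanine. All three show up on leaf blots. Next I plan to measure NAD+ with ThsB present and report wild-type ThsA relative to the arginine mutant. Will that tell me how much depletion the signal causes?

Leaf NAD+ readings reflect synthesis minus consumption, and ThsA contributes both resting and stimulated consumption. Your comparison assumes that the mutation removes only the stimulated part. However, the SLOG domain appears to restrain the enzyme too, so your reference could drain NAD+ unaided and hide a real response.

First express the mutant and wild type separately in tobacco, both without ThsB. Include empty vector, catalytically dead ThsA and a constitutive NADase. Repeat with active ThsB and with its catalytic-glutamate mutant. Start at OD600 0.4 per construct, filling to 0.8 with empty vector, and dilute ThsB until it neither lowers NAD+ nor kills alone. Measure NAD+ and protein near 40 hours, then score death on days five to six.

At comparable protein levels, extra depletion by the mutant alone indicates autoactivity. Accept it as signal-blind only if resting activity is not raised and ThsB adds nothing. The evidence comes from one ThsA in N. benthamiana, so your pairing needs its own test. To measure the signal's contribution, compare wild-type ThsA with active versus dead ThsB.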